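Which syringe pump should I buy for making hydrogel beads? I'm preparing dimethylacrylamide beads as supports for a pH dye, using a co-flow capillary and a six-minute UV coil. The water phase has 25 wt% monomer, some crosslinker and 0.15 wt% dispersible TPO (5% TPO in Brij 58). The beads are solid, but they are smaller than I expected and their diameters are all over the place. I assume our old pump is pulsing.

Try a dilution before buying anything. Each milligram of TPO in that powder comes with nineteen milligrams of surfactant. At your loading, it can weaken the interfacial tension enough that the stream jets and fragments irregularly. Small beads with a wide spread fit that explanation.

Make a stock of 10 mg powder in 10 g water, and include 10 mg of it in each gram of feed, giving 0.001 wt%. If you have access to photorheology, test a tenfold dilution series and use the weakest mixture that consistently gels.

Leave the monomer concentration alone, since it helps the drops set with so little initiator. Make your coil a little over three times longer to reach about 20 minutes, and ensure that this covers ten times the film gel time.

I can't promise the same loading suits dimethylacrylamide, so run it at your current flows and measure around 100 beads in oil. Aim for a standard deviation below a tenth of the mean, and confirm cure by FTIR. If a jet persists, slow the flows. If you see debris, extend the exposure before increasing the powder.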